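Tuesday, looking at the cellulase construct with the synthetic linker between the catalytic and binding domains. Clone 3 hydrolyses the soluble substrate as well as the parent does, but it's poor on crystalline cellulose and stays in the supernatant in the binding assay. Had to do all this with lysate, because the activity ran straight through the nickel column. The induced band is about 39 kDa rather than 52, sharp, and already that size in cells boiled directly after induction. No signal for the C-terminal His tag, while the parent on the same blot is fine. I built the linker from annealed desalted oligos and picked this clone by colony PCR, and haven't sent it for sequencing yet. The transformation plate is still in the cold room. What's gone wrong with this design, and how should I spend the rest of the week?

My design is probably fine, and clone 3 most likely has a frameshift or stop in the linker. Desalted oligos often carry single-base deletions that colony PCR would miss. Termination there would leave an active 39 kDa catalytic domain without the binding domain or His tag. A sharp band in directly boiled cells makes proteolysis less likely.

Today I'll send clone 3 for sequencing and start overnights of six to eight more colonies. Tomorrow I'll miniprep them, send them for sequencing and run small inductions, looking for a His-positive 52 kDa band. On Thursday and Friday I can purify a correct clone and repeat the cellulose assays beside the parent.

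If all are mutated, I'll recheck the designed reading frame and order PAGE-purified oligos. Only if clone 3 reads correctly will I pursue cleavage and redesign the linker.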